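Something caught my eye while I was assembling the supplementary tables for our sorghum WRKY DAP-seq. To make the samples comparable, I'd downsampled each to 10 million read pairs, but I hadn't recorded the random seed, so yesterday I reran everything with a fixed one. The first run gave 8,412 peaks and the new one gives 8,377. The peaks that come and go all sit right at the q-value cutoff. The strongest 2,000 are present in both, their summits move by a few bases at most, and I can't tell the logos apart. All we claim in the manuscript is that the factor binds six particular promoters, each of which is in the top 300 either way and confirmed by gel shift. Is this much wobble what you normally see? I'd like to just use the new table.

Yes, that much wobble is normal, so use the new table. Each subsample draws different reads, which nudges borderline peaks across the cutoff. Your total changed by only 0.4%, and your six promoters are nowhere near that boundary.

Put the seed and downsampling depth in the methods, and update any counts or figures that came from the first run so they match the table.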